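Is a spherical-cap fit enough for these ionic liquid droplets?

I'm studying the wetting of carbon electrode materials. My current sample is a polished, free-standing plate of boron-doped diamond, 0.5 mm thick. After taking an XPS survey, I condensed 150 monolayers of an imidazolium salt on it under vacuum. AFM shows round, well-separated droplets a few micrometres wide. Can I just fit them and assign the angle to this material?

Your plan is fine. Assigning the angle gets risky with thin evaporated carbon on a support, because an ionic liquid can peel or push that layer aside after XPS has confirmed it. Those samples need another inspection after dosing, and only surviving coatings count. Since your diamond is free-standing, the liquid has no foreign support to reach. Take each droplet's height H and base radius a, calculate θ = 2 arctan(H/a), and quote the mean and scatter for your diamond surface at that dose.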